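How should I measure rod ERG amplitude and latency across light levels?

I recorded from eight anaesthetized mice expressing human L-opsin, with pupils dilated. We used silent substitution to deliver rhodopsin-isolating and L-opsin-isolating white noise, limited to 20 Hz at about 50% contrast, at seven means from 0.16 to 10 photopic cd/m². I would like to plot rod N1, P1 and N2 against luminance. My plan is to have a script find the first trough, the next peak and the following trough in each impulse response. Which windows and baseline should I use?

Best answer: Classify each waveform's polarity before picking any peaks. At about 2.5 to 10 cd/m², the rhodopsin response can resemble an inverted cone response, positive near 15 ms and negative near 40 ms, and nearly as large as the L-opsin response. Your script would label that inverted P1 as N1 and return believable but false rod values.

1. Make sure you have two recordings of each stimulus per luminance, at matched mean chromaticity, plus a steady-background recording for noise.
2. Cross-correlate each recording with the modulated pigment's excitation, processing the noise identically. Avoid individual LED waveforms, which may run in counterphase and flip the sign.
3. Compare each rhodopsin impulse response with the noise, the dimmest rod response and the negated L-opsin response at the same luminance. Use signed correlation, since r² cannot distinguish a trace from its mirror image.
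4. Admit only normally shaped responses to the rod curves. At about 0.16 to 0.6 cd/m², expect N1 near 32 ms, P1 near 60 ms and N2 at 105 to 140 ms, with N2 shrinking roughly fourfold across that range. Show inverted traces separately, and neither flip them nor enter them as zeros.
5. For admitted levels, use the first 6 ms as baseline. Measure N1 and N2 from baseline, P1 from N1, and latencies from zero lag.
6. Correlate the repeats point by point. Reproducibility can almost vanish around 2.5 cd/m², so treat that level cautiously.

An inversion does not by itself prove bad calibration, because a small silencing error is unlikely to produce an almost full-sized cone signal. Rod-to-cone signalling through horizontal cells could explain it, but this is unproven, and errors in assumed spectra or pre-retinal filtering remain possible.

These numbers come from one laboratory, and results elsewhere are mixed. Use step 3 to check whether and where your own responses reverse.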